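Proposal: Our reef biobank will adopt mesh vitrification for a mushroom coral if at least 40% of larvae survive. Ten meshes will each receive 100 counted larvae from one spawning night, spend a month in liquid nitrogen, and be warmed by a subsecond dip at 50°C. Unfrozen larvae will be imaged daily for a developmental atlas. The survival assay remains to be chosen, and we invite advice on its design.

Review: The decision rests on how many individuals come through, but any simple assay will register active objects. These quantities part company when damage creates additional objects that behave like the originals, so that injury itself raises the score.

That probably happens in vitrified coral larvae, which appear to crack into smaller bodies with normal form and swimming. Fifteen larvae that each left three such pieces would give 45 swimmers, and the bank would adopt a method that had missed its target.

The assay should pair a strict count with volume measurements. A day after warming, count only forward swimmers shaped like unfrozen larvae. Photograph about 100, sampled without bias, beside a scale. Fit ellipses and calculate (4/3)πb²c from the major and minor half-axes, b and c.

Your atlas can supply the untreated reference, provided that you measure about 100 siblings in the same way at the matching developmental age, excluding time in storage. Add a cryoprotectant-only group to check for shrinkage. Compare the volume distributions before treating any swimmer as one surviving larva. If they show a strong downward shift, a count above 40% does not establish that your criterion has been met.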